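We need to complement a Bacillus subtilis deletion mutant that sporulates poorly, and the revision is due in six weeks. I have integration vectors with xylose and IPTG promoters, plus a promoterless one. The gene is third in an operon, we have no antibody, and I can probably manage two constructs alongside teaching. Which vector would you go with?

I'd use the promoterless vector, with the operon's own promoter fused directly to your gene. Sporulation genes often need to be expressed at the right time and in the right compartment, and the native promoter is your best chance of getting both. Take roughly 300 to 500 bp upstream of the first gene, covering any mapped regulatory sites, and join it to your coding sequence with its ribosome binding site. If the gene overlaps its upstream neighbor, use the first gene's ribosome binding site instead, as translation may be coupled. Check SubtiWiki for an internal promoter before ordering primers.

Build the IPTG version in parallel as your second construct, and try 0, 0.1 and 1 mM. It covers you if the promoter fragment lacks something, although induction is less dependable for late forespore genes. I'd choose xylose only if it already works well in your sporulation conditions, since glucose can repress it. Leave both untagged, because rescue is the evidence you need and requires no antibody.

Allow two weeks for cloning and sequencing, one for strains, and two for assays, leaving one spare. Linearize the plasmids and confirm double crossovers by PCR, plus a starch test if you use amyE. If the mutant transforms poorly, integrate into the wild type and bring in the marked deletion afterward.

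Compare wild type, mutant, mutant with empty vector and both complemented strains in three independent cultures. After 24 to 48 hours in Difco sporulation medium at 37°C, count colony-forming units before and after 20 minutes at 80°C.

If there are genes downstream, check their expression by RT-qPCR while you clone. Polarity would be my first suspect if neither construct rescues, and the fallback is to supply those genes too or make the deletion markerless and in frame.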